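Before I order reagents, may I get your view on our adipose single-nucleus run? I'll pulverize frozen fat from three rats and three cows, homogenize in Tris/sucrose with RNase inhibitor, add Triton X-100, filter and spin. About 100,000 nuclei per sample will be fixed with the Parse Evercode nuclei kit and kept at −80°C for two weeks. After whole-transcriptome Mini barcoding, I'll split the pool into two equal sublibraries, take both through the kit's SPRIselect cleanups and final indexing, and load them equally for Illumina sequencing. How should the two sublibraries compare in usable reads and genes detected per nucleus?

I'm looking for anything that could treat the two halves differently, so I'll start with what each step does to fat. Pulverizing and homogenizing release lipid and RNases along with nuclei. Tris and sucrose buffer and cushion the nuclei, while the inhibitor protects their RNA. Triton frees them but can make them leaky, and cold fat, especially bovine fat, can solidify and trap them on the filter. Spinning removes most lipid and carried-over buffer, while tube walls take some nuclei. Fixation and thawing can add clumping, although two weeks at −80°C is within the kit's intended use. These effects could separate rats from cows, but all precede the split. Losses would also have to be severe to matter, since 600,000 nuclei are feeding a kit designed for roughly 10,000.

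After the split, lysis, cDNA capture, amplification, cleanup and indexing happen separately. Here I wonder about adapter dimers, which cluster efficiently and could take reads from one library. SPRIselect's size cutoff depends on the bead solution ratio, so a pipetting error could retain short products, while residual ethanol or overdried beads could reduce yield. However, dimers of roughly 150 bp are far smaller than a library of roughly 400 to 500 bp, and the repeated cleanups separate those sizes well. Any adipose lipid has been washed away long before this point. A substantial loss of reads would take a faulty cleanup or very little cDNA, and would normally show on the routine fragment trace. Nothing here makes that likely.

I expect the two sublibraries to give closely similar usable read fractions and genes per nucleus, with similar representation of all six animals. Total reads might differ by roughly 10 to 20% through quantification and loading, with a smaller difference in genes detected. I'd order the reagents and proceed, mixing the pool well before splitting and loading by molarity.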